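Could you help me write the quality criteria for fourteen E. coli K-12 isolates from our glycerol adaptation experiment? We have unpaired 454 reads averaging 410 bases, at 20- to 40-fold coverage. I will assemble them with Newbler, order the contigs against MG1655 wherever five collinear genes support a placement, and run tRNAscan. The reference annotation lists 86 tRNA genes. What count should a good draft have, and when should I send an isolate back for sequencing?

Expect about 46 genes, roughly half the reference count. Repeats longer than your reads break contigs, and the whole repeated locus can be left out. Your five-gene rule also discards short contigs. Since tRNA genes are concentrated in tandem arrays and rRNA operons, a draft of nearly full length can lack half of them even though the cells have them all.

1. Adopt a provisional window of 39–53. This is a reasonable margin rather than a validated threshold, and it applies only to K-12 with your kind of pipeline.
2. List the reference tRNAs in rRNA operons and in repetitive tandem arrays about a read long or longer. Subtract all of them from the total. Keeping one copy of each would overshoot, because the arrays tend to vanish whole. A few genes will survive, so the estimate is approximate.
3. Refine that list by checking which loci coincide with your contig breaks.
4. State whether you scan all contigs or only the ordered sequence, since discarded contigs may carry tRNAs. Run the same tRNAscan settings on MG1655 so that annotation differences are not mistaken for assembly losses.
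5. Process several trusted assemblies identically, and recentre the window on their median.
6. Align any outlier to MG1655 before resequencing it. Losses at repeat breaks shared with other isolates are expected. An isolated tRNA missing from unique sequence deserves investigation.

Do not judge depth by the tRNA count, because more of the same reads will not restore these genes. Contig number is a better guide, and a draft with about twice as many contigs as its companions may be short of coverage. Normal total length and a normal coding gene count do not show that the tRNAs were recovered.

Recalibrate if you change assembler or use paired reads. With reads that span the repeats, expect nearly all 86.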